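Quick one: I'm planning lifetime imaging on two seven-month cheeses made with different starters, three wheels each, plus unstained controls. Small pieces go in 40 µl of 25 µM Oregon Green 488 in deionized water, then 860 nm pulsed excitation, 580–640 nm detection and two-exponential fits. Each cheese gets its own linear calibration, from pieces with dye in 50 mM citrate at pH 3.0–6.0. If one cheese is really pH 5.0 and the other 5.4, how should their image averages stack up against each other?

Let's start with what the staining drop does. We are adding 40 µl of unbuffered water with just 25 µM dye to a material whose casein, phosphate and lactate provide buffering on the order of a hundred millimolar. The dye cannot titrate that. Dilution changes ionic strength and mineral equilibria, so we might see a rise of roughly 0.1 unit, but in the same direction for both cheeses. To erase the contrast, we would need one to move 0.4 further than the other, which is implausible.

That same buffering raises a question about calibration, because 50 mM citrate may not pull the pieces all the way to its nominal pH. If we sketch the result, the calibration line is too shallow, but it pivots around the cheese's own pH: buffer at 5.0 hardly moves a cheese already at 5.0. Our water-stained piece therefore still reads near its native value. Incomplete equilibration would exaggerate variation within an image much more than it would shift the average. Separate calibrations also absorb most differences in dye binding between the cheeses.

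Then we have a straight line fitted to a sigmoidal response. Oregon Green has a pKa near 4.7, so it still responds between 5.0 and 5.4, although it is beginning to flatten. The linear approximation could shift the readings by a tenth or a few tenths and alter the gap somewhat, but with similarly shaped curves it should preserve their order.

So we expect the pH 5.4 cheese to give the higher image-average pH, by roughly 0.4 unit, with the absolute values less certain than the ranking. It should generally have the longer lifetime too, but we should compare the calibrated values, averaged per wheel. An electrode reading of the equilibrated calibration pieces would tighten the scale, and the comparison should work as planned.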